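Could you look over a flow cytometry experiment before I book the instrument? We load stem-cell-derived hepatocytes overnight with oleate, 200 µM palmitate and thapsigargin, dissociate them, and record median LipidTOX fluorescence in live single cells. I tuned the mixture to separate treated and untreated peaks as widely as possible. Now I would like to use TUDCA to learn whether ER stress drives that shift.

The usual move is to add TUDCA to your strongest mixture, but heavy palmitate loading can hide its rescue entirely. Instead, run 0, 50, 100 and 200 µM palmitate, keeping oleate at 25 µM. At every load, collect medians for fatty acids alone (F), with thapsigargin (S), and with thapsigargin after TUDCA (R). Thapsigargin contributes S − F, and the fraction reversed is (S − R)/(S − F). Judge rescue at the lowest load that clearly separates S from F. That is probably 0–50 µM, but verify it in your cells.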